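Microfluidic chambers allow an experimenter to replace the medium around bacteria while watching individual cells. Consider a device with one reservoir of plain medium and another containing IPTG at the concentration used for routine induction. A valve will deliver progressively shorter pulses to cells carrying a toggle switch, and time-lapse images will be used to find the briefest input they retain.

Precise valve timing explores only one dimension of the input, since the reservoir fixes the other. A concentration that succeeds under constant supply may leave no record when supplied briefly. This is known for pTAK117 in E. coli PB103 in LB at 31°C, where 30 minutes at 2 mM is missed but the same interval at 10 mM switches between about a third and a half of the population. A single-concentration estimate can consequently be more than twice too large.

To check a chip-based system, load parallel chambers from one culture. Supply routine and fivefold concentrations for 30 minutes and for one, two and four hours. Flush thoroughly, perfuse inducer-free medium for three hours, and monitor growth. Reserve chambers for uninduced, constantly induced and pulsed feedback-free cells. Classify at least 500 cells per condition relative to the uninduced background.

Faster switching at the higher level calls for a complete map of concentration and duration. In its absence, test one level higher still before accepting the routine one. Each minimum should specify concentration, switched fraction and time since flushing. The device should therefore be built with at least two inducer reservoirs.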